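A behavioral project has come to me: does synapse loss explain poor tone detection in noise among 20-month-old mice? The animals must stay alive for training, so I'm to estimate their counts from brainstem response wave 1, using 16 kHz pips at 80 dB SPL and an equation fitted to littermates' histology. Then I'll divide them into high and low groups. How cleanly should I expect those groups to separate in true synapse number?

Everything downstream depends on a proxy read under heavy stimulation. Pushing hard makes a measurement less vulnerable to differences in sensitivity, but individuals with different amounts of damage may also become harder to tell apart.

The loud pip is there to keep aging outer hair cells out of the estimate. It also brings in fibers from beyond the 16 kHz region, which might be why it reports local synapses less accurately. My groups would probably overlap more than necessary, diluting any behavioral difference. I could end up deciding that synapses matter little because I had sorted the mice badly.

For widespread loss in aging mice, 60 dB SPL amplitude is a better predictor than 80 dB amplitude or growth slope, even with uneven hair cell function. It is about as good as the best envelope following response. I'll record both cohorts at 60, averaging longer in poor ears, and check 70 and 80 in the littermates because strains may differ. Even at 60, I should expect errors near two synapses per inner hair cell, and some overlap around the dividing line.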